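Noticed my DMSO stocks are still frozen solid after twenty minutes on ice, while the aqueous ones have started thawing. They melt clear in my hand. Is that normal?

Yes, that's completely normal. Pure DMSO freezes at about 18.5 °C, so it will stay solid on ice indefinitely, and even in a cool room. Your aqueous stocks melt at or a little below 0 °C, which is why they get going first.

Thaw the DMSO tubes at room temperature or in your hand, then vortex and spin them down briefly. If they're clear with no crystals, they're ready to use. Keep them on the bench while you work, shielded from light if the compound needs it, as they'll just refreeze on ice.

Let the tubes reach room temperature before opening, because DMSO readily absorbs moisture, which can make compounds precipitate or degrade. Small aliquots help for stocks you use often.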